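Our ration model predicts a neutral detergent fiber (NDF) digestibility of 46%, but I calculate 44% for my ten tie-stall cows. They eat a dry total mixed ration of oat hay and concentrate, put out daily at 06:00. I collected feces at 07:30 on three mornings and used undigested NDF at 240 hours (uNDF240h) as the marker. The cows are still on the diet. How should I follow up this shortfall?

Your collection time could explain a gap that small. Under once-daily morning feeding, fecal uNDF240h and the resulting digestibility usually sag for four hours after delivery, then peak at about twelve. Label your 44% as probably low, without adjusting it. Resample for three days at 14:00, or average samples from 18:00 and the following 06:00. Then recalculate on a dry basis: digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. These timings are not firmly established, so confirm them against full-day composites from several cows.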